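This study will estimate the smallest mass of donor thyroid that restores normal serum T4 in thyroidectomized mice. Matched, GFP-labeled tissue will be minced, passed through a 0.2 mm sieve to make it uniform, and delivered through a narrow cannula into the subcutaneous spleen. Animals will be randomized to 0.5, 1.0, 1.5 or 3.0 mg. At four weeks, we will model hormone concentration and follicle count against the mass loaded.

The dose model requires that loaded tissue survives, so the preparation will be amended. In this site, 0.2 mm thyroid pieces given through a fine needle disappear within a month, although 0.5–0.7 mm pieces given through wider needles persist. Whether size or delivery is responsible is unresolved, and sieving followed by a narrow cannula risks both. A flat curve could be misread as a need for more tissue.

As the outcome is not consistent across laboratories, a preliminary analysis will compare 1.5 mg of 0.2 mm pieces with 1.5 mg of 0.7 mm pieces, both through 20G needles. Some recipients will be examined on day one, when absent tissue will suggest a delivery or retention failure. The remainder will have intact follicles counted every 50–75 µm at four weeks. Selective late loss of the small pieces will suggest a size effect, and similarly high counts will permit them with that needle.

The primary dose curve will be fitted to animals receiving unsieved 0.7 mm pieces through a 20G needle.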